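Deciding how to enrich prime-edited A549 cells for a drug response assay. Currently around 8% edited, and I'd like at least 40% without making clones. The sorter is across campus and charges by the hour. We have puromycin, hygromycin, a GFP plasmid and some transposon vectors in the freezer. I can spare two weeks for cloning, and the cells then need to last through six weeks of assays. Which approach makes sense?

I'd use a transposon to integrate the editor and pegRNA, then select with antibiotics. Selection removes untransfected cells, and continued expression lets edits accumulate, which gives you the best chance of going from 8% to 40% without sorting.

Check first that you have the matching transposase. PiggyBac suits a cargo this large. Put PEmax linked through P2A to puromycin resistance in one vector, and an epegRNA with hygromycin resistance in the other. Drive the editor with CAG, or failing that EF1α. Avoid carrying over the CMV promoter from standard editor plasmids, since an integrated CMV editor can edit poorly in some lines, possibly through silencing. While cloning, run kill curves, trying roughly 0.5 to 2 µg/mL puromycin and 100 to 600 µg/mL hygromycin, and use the GFP plasmid to optimise delivery. A549 has active mismatch repair, so also test designs with extra silent changes beside the edit, which can help it escape repair.

Transfect at about 3:1 to 5:1 transposon to transposase by mass, using enough cells to get hundreds of independent survivors. Start selection after 48 hours, maintain it while editing builds, usually two to four weeks, and sequence weekly. If editing is still low after about a week of selection, check editor expression with a Cas9 western blot before blaming the pegRNA. I'd omit the nicking guide and constitutive MLH1dn, because prolonged nicking adds indels and suppressing mismatch repair can alter drug responses.

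Make a matched pool with a non-targeting pegRNA as your control. Once editing is high enough, freeze plenty of vials, and withdraw antibiotics about a week before assays. The editor remains active and the edit may affect growth, so genotype at each assay and thaw fresh cells every two to three weeks.

If you can't spare the accumulation time or don't want a permanent editor, co-transfect a puromycin resistance plasmid and select for two to three days, starting at 24 hours. That is worth trying during cloning, as it may suffice if delivery is your main limit. Judge it after a few passages, since early readings can overstate lasting yield. If both routes stall below 40% despite good editor expression, improve the pegRNA before paying for a single sort of the brightest GFP co-transfected cells.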